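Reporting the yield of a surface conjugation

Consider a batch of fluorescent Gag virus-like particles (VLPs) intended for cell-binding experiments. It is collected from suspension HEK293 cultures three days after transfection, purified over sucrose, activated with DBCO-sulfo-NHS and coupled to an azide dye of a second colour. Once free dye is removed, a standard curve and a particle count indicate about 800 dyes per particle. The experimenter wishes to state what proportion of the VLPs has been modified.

An average of hundreds would imply almost complete labelling if all particles reacted alike. However, the pellet also contains extracellular vesicles (EVs), and these can take nearly all the label even when outnumbered three to one. Assuming equal reactivity can then overstate the detectably labelled VLP fraction about twentyfold. Differences in membrane protein content are the likely, but unconfirmed, cause.

The analysis therefore starts by asking whether EVs alone could produce the signal. Three quantities are required. The EV fraction, f = 1 − VLPs/total, comes from nanoparticle tracking of Gag fluorescence and of scattered light. The mean dye load, M, is measured after subtracting a control lacking DBCO. The EV load, E, is measured on vesicles from a mock transfection, labelled in the same way and at the same EV concentration as the mixture. These must also be harvested on day three, since vesicles from untransfected plateau cultures may bind roughly double the dye.

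Compare E with M/f, the load required for EVs to explain everything, and calculate:

Dyes per VLP = (M − fE)/(1 − f).

Propagate the replicate errors in all three inputs. Provided mock EVs represent co-produced EVs, a result indistinguishable from zero means that VLP modification has not been demonstrated.

The proportion itself comes from imaging. Classify objects as Gag-only, dye-only or double-positive, separating peaks more than one diameter apart, about 200 nm. Divide double positives by all Gag-positive objects. Then compare the dye-only share of all objects with f. Agreement indirectly supports near-complete EV labelling, unlabelled EVs being invisible. Record each population's brightness, because single-molecule imaging may reveal weak labelling that confocal imaging misses.

Where both approaches place the dye on EVs, adopt EVs as the carrier or try another route, such as genetic display. Other production systems require their own measurements, and this behaviour should not be extrapolated to non-enveloped VLPs.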